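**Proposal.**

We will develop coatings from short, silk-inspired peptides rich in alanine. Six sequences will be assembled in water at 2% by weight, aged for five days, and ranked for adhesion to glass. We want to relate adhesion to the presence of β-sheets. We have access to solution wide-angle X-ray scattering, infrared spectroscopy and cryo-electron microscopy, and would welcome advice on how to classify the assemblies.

**Review.** The classification must work equally well across six materials that may organise themselves differently. Whenever a readout needs one particular arrangement, a change of form can masquerade as disappearance. One oxidised form of the enzyme PTEN nearly vanishes from blots made with a common antibody, probably because the recognition site is masked, although the protein is still there.

The obvious choice here, the 4.8 Å strand reflection, could behave like that antibody. It would undercount sheet formers, and you might conclude that a strongly adhering sequence needs no sheets. Whether your sequences are affected remains to be tested, since the evidence covers few peptide families.

β-sheet fibrils can give no 4.8 Å reflection at all, so please classify by infrared and imaging. Remove trifluoroacetate, prepare samples in D₂O at the same concentration, acidity, counterion and age, and look for a strong, narrow band near 1620 cm⁻¹. Confirm fibrils by cryo-electron microscopy. Then use scattering to compare packing. If confirmed sheets give a peak at 5.5–6 Å, offer sheet stacking as a tentative explanation, even though it falls short of the customary 8–12 Å.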